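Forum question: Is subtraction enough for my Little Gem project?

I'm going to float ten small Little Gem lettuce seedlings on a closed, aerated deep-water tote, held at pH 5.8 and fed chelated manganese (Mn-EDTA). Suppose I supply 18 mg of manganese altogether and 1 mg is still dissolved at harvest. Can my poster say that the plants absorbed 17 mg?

Best answer: That would be about double the real figure. In lettuce grown this way, roughly half the manganese supplied shows up in neither plants nor solution, for reasons still unsettled.

Dry a few whole plants at 80 °C to constant mass. Weigh and analyze young leaves, mature leaves, stems and roots separately. Multiply each dry mass by its manganese concentration, add the products, and scale to ten plants.

Don't just halve 17, since the missing share runs from none to over half across systems. If you can't get tissue analyzed, write "at most 17 mg."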